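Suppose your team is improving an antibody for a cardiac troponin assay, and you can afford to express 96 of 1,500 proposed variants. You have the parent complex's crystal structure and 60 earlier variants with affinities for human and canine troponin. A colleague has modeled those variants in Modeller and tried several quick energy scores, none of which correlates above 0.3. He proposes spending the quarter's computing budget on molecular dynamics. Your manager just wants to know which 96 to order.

That order depends on a ranking, and you do not yet know that the quick scores cannot supply one. Your colleague tested each score together with the program that made its coordinates. Changing that program can make as much as a twofold difference to the correlation.

You might object that the template is almost identical, and that he minimized, repaired and averaged. But averaging only cancels errors that differ between models, and side-chain repair leaves the backbone where it was. Narrow conformational sampling may be responsible, although that is unproven.

So first, and most importantly, rebuild. Hold back some measured variants for a final test. Make about twenty models of every measured complex, including the parent, with Rosetta as well as Modeller, keeping template and minimization the same.

Second, run each quick score on both ensembles, with its own preparation. Average per variant and correlate with ΔG = RT ln Kd.

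Third, plot correlation against the number of models averaged, bootstrapping models for error bars. Build more if it is still climbing. Compare the ensembles' diversity by pairwise heavy-atom RMSD.

Fourth, look at the two troponins separately. An offset between antigens can even reverse a pooled correlation.

Fifth, find out what assay noise allows. Add Gaussian experimental error independently to two copies of the measurements, correlate them, and repeat many times.

Sixth, compare builder–score pairs by bootstrapping over variants, and confirm your choice on the held-back set. The evidence for large gains is narrow, so this test matters.

Do all this before the dynamics, which costs far more and need not rank better. If a pair holds up, build and score the 1,500 candidates with that same pair. Fill the plate with diverse, well-ranked variants, because many individual predictions will still fail. Any candidate likely to bind in a new orientation may need docking.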